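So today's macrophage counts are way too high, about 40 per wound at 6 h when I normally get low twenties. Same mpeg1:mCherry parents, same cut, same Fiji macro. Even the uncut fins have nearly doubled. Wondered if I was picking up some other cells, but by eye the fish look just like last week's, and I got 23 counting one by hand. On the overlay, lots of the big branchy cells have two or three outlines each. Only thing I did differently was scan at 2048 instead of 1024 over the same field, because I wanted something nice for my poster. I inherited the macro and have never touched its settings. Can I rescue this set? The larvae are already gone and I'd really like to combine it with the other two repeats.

Yes, you can very likely rescue it. Your macro almost certainly has settings in pixels. At 2048 over the same field, each cell is twice as wide in pixels and has four times the area, so fragments that used to fall below the minimum size now count, and any smoothing covers half the distance. That explains the multiple outlines, the rise in uncut fins and your normal hand count.

Work on copies and reduce them to 1024 using Image > Transform > Bin, with X and Y set to 2, Z to 1 and the method set to Average. Check in Image > Properties that the pixel size matches your earlier repeats, then run the unchanged macro. The branchy cells should mostly get one outline each, and the fish you counted should come out near 23.

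Before pooling, hand count five or six fish from this set and a few from each earlier repeat, blinded and including some uncut fins. You want similar agreement between macro and eye in all three, rather than simply a mean in the low twenties. If cells still split, look for a fixed intensity threshold in the macro and compare the scan metadata, since changing the frame size can also change dwell time and noise.

You could instead adapt the macro to 2048 by doubling pixel radii and quadrupling pixel area limits, but it's easier to miss a setting that way. If neither approach matches your hand counts, count all three repeats manually with the same wound region.

Once they agree, combine them, keeping repeat as a factor in the analysis and noting the downsampling in your methods. Keep the 2048 originals for your poster, and add a comment at the top of the macro stating the pixel size it expects.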